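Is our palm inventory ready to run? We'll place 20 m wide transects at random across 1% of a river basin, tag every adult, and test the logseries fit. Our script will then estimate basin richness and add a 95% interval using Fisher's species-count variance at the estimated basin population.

Your last step hands a projected population to a formula that assumes it was counted. Whenever that substitution is made, the cost of having seen only a fragment vanishes from the error bar. You would publish a basin total with unwarranted precision, and passing the fit test wouldn't protect you.

Fisher's variance flattens out near α ln 2, for diversity α, and ignores your 1% coverage. The real standard error will be around three to five times greater.

Change the script before running it. Give it observed species s, individuals n, transect area a and basin area A. Have it solve s = α ln(1+n/α) and compute ω = aα/n, S = α ln(1+A/ω), U = S−s, x = a/(a+ω) and X = A/(A+ω). It should use Var(S) ≈ U + (U/α−X+x)² × α/(s/α−x) and print S ± 1.96√Var(S), labelled as conditional on the model.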